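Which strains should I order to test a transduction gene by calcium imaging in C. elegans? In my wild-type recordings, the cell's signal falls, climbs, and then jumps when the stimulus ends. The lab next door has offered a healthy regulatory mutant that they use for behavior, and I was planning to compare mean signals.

Order a null, image it beside the regulatory mutant, and calculate the fractional change separately for the fall, climb, and jump. Averaging can cancel opposing phases, and defective behavior doesn't establish complete gene loss in your cell. AFD illustrates the risk: regulatory tax-2(p694) strengthens its late CO2 rise, null tax-2(ot25) eliminates that rise, and neither flattens the whole trace. Budget for weak fluorescence as well, since that null lowers expression from gcy-8. Genotype the faint worms, expose longer, and image wild type at those same settings.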